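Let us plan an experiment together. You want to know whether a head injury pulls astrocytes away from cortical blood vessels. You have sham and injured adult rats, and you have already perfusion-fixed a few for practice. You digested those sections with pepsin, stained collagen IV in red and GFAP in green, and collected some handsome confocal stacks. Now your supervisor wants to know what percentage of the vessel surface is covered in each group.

First, and above all, give the vessels a label that is independent of both stains. Why? In this preparation, the vessels with the heaviest green coat often show hardly any red. That happens in shams too, and pepsin does not cure it. If red defines your vessels, you throw out the best-covered ones and your answer comes out low, perhaps by different amounts in each group. No threshold will bring back a long unstained stretch. And please do not call those gaps lost basement membrane. The antibody may simply be unable to get in, although that is untested.

Make your new label earn its place. Does it survive processing and carry on through the densest GFAP? In mice, tomato lectin can leave roughly two fifths of vessel area unmarked. Does GFAP look as it does after conventional fixation? Fluorescent gelatin perfusion can leave it patchy and reduced, again in mice. A cold-perfused fluorescent dextran–acrylamide cast is promising on both counts, but you must test it in rats.

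Second, reconstruct the vessel surface from that channel only. Patch it with GFAP and you are letting the thing you measure decide where you measure.

Third, take pilot animals from both groups and compare the collagen-negative fraction of GFAP-rich and GFAP-poor segments, matching depth and caliber. The evidence here is slim, so see for yourselves.

Fourth, measure the offset between your label and clearly apposed processes, and use it to set one contact distance for everyone.

Fifth, for each rat, divide the surface within that distance of GFAP by total vessel surface and multiply by 100.

Sixth, recalculate with only collagen-positive segments. The difference estimates the bias.

What about your practice stacks? Describe them qualitatively, or state that the numbers apply only to collagen-positive segments, and mention the gaps in the legend. Finally, unchanged coverage does not prove healthy endfeet, so cross-check with electron microscopy or immunoblots of isolated vessels.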